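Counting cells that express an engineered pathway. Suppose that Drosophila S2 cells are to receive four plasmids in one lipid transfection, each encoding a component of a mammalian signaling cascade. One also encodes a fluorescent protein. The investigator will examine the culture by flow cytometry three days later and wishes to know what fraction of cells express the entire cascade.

One marker cannot be assumed to represent four plasmids. A day after unoptimized lipofection of human A549 cells, only about one expressing cell in three shows all four, and a larger dose is no help. Weak expression could be escaping detection, or some plasmids could be failing to reach the nucleus.

Insect cells require their own pilot. Give each plasmid a distinct reporter, unmix with single-plasmid transfections, and set each gate using a mixture without that plasmid. Divide quadruple positives by marker positives. Retain the single marker if this ratio meets the experiment's needs, and otherwise count only cells with all four colors.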